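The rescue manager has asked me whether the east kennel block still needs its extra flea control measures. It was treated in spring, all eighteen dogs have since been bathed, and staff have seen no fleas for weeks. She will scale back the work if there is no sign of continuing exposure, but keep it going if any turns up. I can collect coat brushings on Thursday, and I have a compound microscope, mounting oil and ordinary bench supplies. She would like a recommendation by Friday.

Her decision rests on negative results, so I need to think about how a negative could mislead me. After treatment and bathing, an exposed dog might carry just one or two crumbs of flea faeces. Those are easy to pass over in oil, and slides alone might lose around half of the dogs I could otherwise detect. With only a couple affected, I could wrongly clear the block. Wet paper tends to reveal more of these traces, probably because dissolved blood makes a mark much larger than the crumb. It misses some too, so I will use both.

For each dog, I will rub the whole coat briskly with my fingertips above a freshly cleaned table, pick out the hair and exclude bloody crusts. Even spotless-looking material gets divided into two equal dry piles.

I will spread the first pile on white blotting paper, add three drops of water and allow ten minutes of drying. The second goes into liquid paraffin for a row-by-row search of the full coverslip at ×40 total magnification, using moderate light and a lowered condenser. Dark red particles, round or comma-shaped, count as dirt, and I will note any mites or eggs. Then I will knock the paper from behind and look for reddish rings.

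A single ring or typical particle makes that dog positive. An empty slide cannot cancel a ring, since the only particle may have landed in the other pile, although I must check such dogs for bleeding or scratched skin.

Any credible positive means I advise continuing. If every dog is negative both ways, I will report "not detected" and suggest scaling back with a later recheck. The true sensitivity of these tests is unknown and the evidence is narrow, particularly for dogs with extensive lesions, so I will tally the disagreements to see how they behave in our kennels.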